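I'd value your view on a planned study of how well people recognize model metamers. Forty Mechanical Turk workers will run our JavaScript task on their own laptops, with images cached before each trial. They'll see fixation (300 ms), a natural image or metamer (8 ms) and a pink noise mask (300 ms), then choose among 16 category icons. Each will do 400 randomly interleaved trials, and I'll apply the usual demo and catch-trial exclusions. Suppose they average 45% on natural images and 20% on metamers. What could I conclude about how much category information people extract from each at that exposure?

The 8 ms is what stops me. Most laptops refresh at 60 Hz, so one frame lasts about 16.7 ms, and a browser cannot show an image for half a frame. Caching removes download delays but does nothing about that. If your code swaps the image for the mask on an 8 ms timer, the image will sometimes get a full frame and sometimes never be drawn. If it waits for frames, most workers will get at least 17 ms. Only those with 120 Hz or faster screens could get close to what you asked for.

Does that matter, given that both image types share the problem? Random interleaving should spread the timing errors evenly, so the ordering survives: natural images are more recognizable than these metamers, and 20% is well above the chance level of 6.25%. But you are asking how much people extract at a particular exposure, and the averages could mix blank trials with exposures twice as long as intended. If roughly half the images never appeared, for example, your scores would imply about 84% and 34% on the trials where they did. If every image appeared for one frame, 45% and 20% would be real accuracies, but for 17 ms. The averages alone cannot separate those cases, and the usual exclusions check attention, so they won't either.

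So you could conclude that metamers are harder to recognize under brief, masked viewing, but you could not attach either number to 8 ms. For an online study, I'd specify the duration in whole frames, say two at 60 Hz or about 33 ms, draw with requestAnimationFrame, measure each worker's refresh rate, and log frame times to exclude faulty trials. If 8 ms itself matters, run it in the lab on a fast 120 or 240 Hz monitor and verify the timing with a photodiode.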